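The L95D mutant of an equine virus's Rev protein is meant to reveal whether Rev must assemble with itself to export RNA. Unfortunately, it also fails to accumulate properly in the nucleus, where the RNA waits. Even transcripts that tolerate poor assembly go unexported, so assembly appears universally necessary.

The R509H mutant of BRAF is meant to reveal whether a drug acts through kinase dimers. It also holds certain inhibitors less tightly, so a weaker response may simply mean less bound drug. With both mutants, collateral damage passes for evidence about the intended target.

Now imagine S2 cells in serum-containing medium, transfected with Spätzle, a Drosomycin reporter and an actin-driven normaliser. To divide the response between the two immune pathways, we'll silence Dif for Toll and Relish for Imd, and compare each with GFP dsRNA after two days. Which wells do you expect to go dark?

We have again given each perturbation a single meaning, although a part with two uses takes both with it. Relish knockdown is our mutant, Imd signalling our assembly, and Toll-driven transcription our nuclear location or drug binding. If that transcription fails, we'll award a Toll response to Imd.

The actual pattern can't be deduced from the analogy. In this assay, silencing Relish or Dorsal can each remove most induction, whereas silencing Dif or upstream Imd components largely preserves it. So the Relish wells may well be the dark ones. Laboratories don't all agree, so calibrate those knockdowns in your own stock. Then assign the pathway upstream: MyD88 knockdown should block the response, while Imd or Kenny knockdown should spare it and yet suppress Attacin A induction by heat-killed E. coli.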